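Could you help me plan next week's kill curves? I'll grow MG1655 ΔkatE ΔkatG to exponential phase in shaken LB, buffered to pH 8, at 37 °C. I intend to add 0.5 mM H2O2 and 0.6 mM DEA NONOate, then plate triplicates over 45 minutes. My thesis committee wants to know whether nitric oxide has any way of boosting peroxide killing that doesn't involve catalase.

Add cultures with a tenth as much donor. Under your conditions, 0.06 mM increases killing through a catalase-independent pathway, whereas 0.6 mM misses it despite being more effective in wild type. The reason for that failure remains open.

Run both doses and a no-donor arm, with and without H2O2. At 45 minutes, check whether each combination's surviving fraction is below the product of its single-agent fractions by more than the spread of your triplicates. If only 0.06 mM passes, treat the high-dose result as a false negative and build your curves around the lower dose.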